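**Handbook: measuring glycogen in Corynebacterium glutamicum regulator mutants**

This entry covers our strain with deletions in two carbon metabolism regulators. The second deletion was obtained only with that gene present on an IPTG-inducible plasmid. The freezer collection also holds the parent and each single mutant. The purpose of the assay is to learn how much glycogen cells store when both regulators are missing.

1. Bank the strain, then attempt plasmid curing. A gene needed during construction may be dispensable afterwards, and uninduced promoters can leak enough to hide a phenotype.
2. Subculture several lines 1:1,000 daily for several days in rich medium without antibiotic or IPTG, so plasmid-free cells can accumulate. Include plasmid-bearing wild type as a control for loss.
3. Replica plate colonies from each passage. Save the earliest sensitive ones to limit further mutation.
4. Check both deletions and plasmid loss by PCR. Include internal primers to detect a surviving gene copy.
5. Sequence parent, intermediate and cured genomes, because mutations predating curing appear in every clone.
6. Test and report extra mutations. Express the intact gene in the cured strain, where impaired growth suggests suppression. Disrupt it in the parent to see whether it affects glycogen itself.
7. Measure glycogen and growth beside plasmid-free parent and single mutants. Omit antibiotic and IPTG so that conditions match.
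8. Reserve depletion, with residual protein quantified, for mutants that retain a plasmid the control loses, become very sick, or need suppressors. Evidence for curing is limited, so check every new mutant's viability.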